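An immunologist would naturally assume that a chaperone unable to bind its target cannot help it. Yet TN6, a mutant of the chaperone TAPBPR that fails to bind folded MHC-I immune proteins, can restore their delivery to the cell surface when overexpressed, probably by assisting unfinished molecules. Inactivity established on one target need not extend to another.

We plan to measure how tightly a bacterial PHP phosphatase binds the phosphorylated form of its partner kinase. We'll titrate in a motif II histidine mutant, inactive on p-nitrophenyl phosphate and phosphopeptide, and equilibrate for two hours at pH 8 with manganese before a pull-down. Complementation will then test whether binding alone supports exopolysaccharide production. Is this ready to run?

Like TN6, this mutant was judged on one target and will meet another, in amounts that could magnify any surviving activity. The mechanisms may differ, but here the kinase could lose its phosphate during equilibration. We would measure binding to the wrong form, and might credit rescue to binding alone.

In at least one PHP enzyme, this kind of mutant dephosphorylates the kinase about as fully as wild type by the end of an incubation, despite failing on artificial substrates. So first make the catalytic arginine-to-alanine mutant in motif III. Incubate both mutants with kinase for the full two hours, at the titration's highest concentration, including wild-type and no-enzyme tubes. Blot for phosphotyrosine relative to total kinase, and proceed to binding and rescue only with a mutant that matches the no-enzyme tube.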